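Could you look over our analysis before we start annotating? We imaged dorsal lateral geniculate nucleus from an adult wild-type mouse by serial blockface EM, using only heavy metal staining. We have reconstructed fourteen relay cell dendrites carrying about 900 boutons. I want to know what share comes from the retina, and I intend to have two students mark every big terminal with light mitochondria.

Retinal terminals share their appearance with another structure in this nucleus. Interneuron dendrites form vesicle-filled F2 boutons of similar volume, whose mitochondria can be ambiguous or plainly pale. Your students could count these as retinal, and blockface images may not resolve the flattened vesicles or symmetric synapses that would expose the mistake. Give them this plan, with most of their time going to steps 2 and 3.

1. Score each bouton's mitochondria over consecutive sections as pale, dark, ambiguous or absent. Drop the size requirement, which could lose roughly a third of pale boutons. Keep boutons lacking mitochondria in the total and look at their parent axons, which usually contain dark ones.
2. Search the whole surface of each pale or ambiguous bouton. If it receives a synapse as well as making one, record it as F2.
3. Follow the other candidates back to their parents. Reject those arising from dendrites with presynaptic sites, and accept those on axons with consistently pale mitochondria. Leave truncated or unclear cases unresolved.
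4. With N boutons in all, R accepted and U unresolved, give the putative retinal share as R/N to (R+U)/N. This covers classification uncertainty only. Also say how many pale boutons were F2.
5. Split the results by branch order and by dendrite type, since X-like dendrites with triads may have a much higher share than Y-like dendrites with adherent junctions and no triads.
6. Return to the triads, where a retinal bouton and the F2 bouton it contacts share a target dendrite. If one "retinal" bouton synapses on another, the recipient is probably F2.

The overcount has not been quantified, and findings vary between labs. Have the students score confirmed interneuron terminals blind to learn how often your stain makes them look retinal. Any tally shared before screening should say that it is putative and may include interneuron terminals.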